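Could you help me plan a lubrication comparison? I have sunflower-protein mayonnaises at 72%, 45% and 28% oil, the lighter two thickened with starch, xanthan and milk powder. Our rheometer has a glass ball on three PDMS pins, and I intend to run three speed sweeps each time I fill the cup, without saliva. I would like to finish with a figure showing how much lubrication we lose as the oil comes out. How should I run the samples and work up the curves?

Plan a figure with three panels, one for each sweep, and keep the first. In mayonnaises like yours, friction can fall with each sweep on one loading, proportionally more in the reduced-fat products. Discarding the first sweep as running-in can nearly erase the full-fat advantage, and averaging all three dilutes it. The emulsion may be breaking down, or a lubricating layer may be forming. In either case, the three sweeps have different histories and are not independent replicates.

These settings are workable, though not a proven optimum.

1. Make three batches of each mayonnaise and measure four fresh loadings per batch. Fit new pins for each batch.
2. Load 1 g at 37 °C and 1 N.
3. Rest for 5 min, then raise the speed logarithmically from 10⁻⁶ to 10³ mm/s. Repeat the rest and sweep twice on the same sample, saving every curve.
4. Clean the holder and pins with water and ethanol, and dry them before reloading.
5. For each product and speed, average the first sweeps across loadings. Do the same for the second sweeps and for the third, and compare products within each panel.
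6. Plot the 72% and 28% products by sweep number and loading order, looking for changes in their gap or ranking. Check individual curves above about 500 mm/s, where later sweeps can plunge or climb sharply.

Let that last plot decide what you report. If only the first loading on new pins differs, try preconditioning the pins. If the sweeps agree within replicate scatter for all three products, average them and count each loading once. If the fall returns with every loading, publish all three panels, without claiming that the first best represents the mouth.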